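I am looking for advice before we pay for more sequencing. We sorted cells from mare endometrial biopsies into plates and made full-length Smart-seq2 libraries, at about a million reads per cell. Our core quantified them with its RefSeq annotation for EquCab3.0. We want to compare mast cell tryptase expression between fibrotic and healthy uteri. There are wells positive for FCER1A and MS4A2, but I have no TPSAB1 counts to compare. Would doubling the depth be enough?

Most people would try TPSB2, search the unnamed LOC genes, and then blame dropout and sequence deeper. None of that finds reads already counted under another gene's name. In EquCab3.0, reportedly in NCBI release 103, tryptase appears to be labelled RET, and plate libraries would inherit that label just as droplet libraries do. Hold the order and try this plan.

1. Define your mast cell wells using MS4A2, FCER1A, LTC4S, HPGDS and GATA2.
2. Rank genes by fold change against the remaining wells, and inspect any implausible leaders, starting with RET.
3. Translate the candidate's coding sequence from the core's exact reference and align it with human tryptases. This matters most, because releases differ and the reassignment is indirect. A close match of around 275 residues with an intact histidine, aspartate and serine triad indicates tryptase. The real kinase is four times as long.
4. If it passes, confirm that its expression follows MS4A2 and FCER1A, then compare that row between your groups of mares.

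Report it as "tryptase (annotated as RET)", since these checks cannot tell TPSAB1 from TPSB2.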